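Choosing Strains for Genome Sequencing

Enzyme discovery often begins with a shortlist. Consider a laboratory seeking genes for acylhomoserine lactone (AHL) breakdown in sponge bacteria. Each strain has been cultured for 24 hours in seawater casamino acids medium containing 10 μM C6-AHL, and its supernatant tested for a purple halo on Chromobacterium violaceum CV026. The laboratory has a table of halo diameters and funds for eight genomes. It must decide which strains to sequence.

These diameters come from signal incubated in the growth medium. Seawater-based casamino acids and R2A media can eliminate the halo even when sterile, so the shortlist could send inactive strains for sequencing. Repeat the screen before choosing. Grow the strains as before, pellet them, and replace all the medium with an equal volume of phosphate-buffered saline containing 10 μM C6-AHL. Shake overnight at 30°C and assay the supernatants. Draw candidates from strains that reduce the halo relative to identically incubated cell-free buffer with AHL, which must itself produce strong color.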